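An enzyme preparation hired for one task may perform others, and its extra products can pass for genuine ones. Consider sequencing libraries that capture the beginnings of RNAs. They can contain false tags bearing the sequence of the primer used for copying, possibly because the enzyme copies that primer and then jumps templates. The preparation supplies part of what it appears to discover.

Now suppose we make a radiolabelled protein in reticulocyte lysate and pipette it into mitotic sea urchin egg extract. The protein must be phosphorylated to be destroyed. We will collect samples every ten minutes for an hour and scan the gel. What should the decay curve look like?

Again, the material has passed through enzymes with unassigned talents. Our copying reaction is the lysate, whose kinases can phosphorylate newly made protein. With one muscle factor in frog extract, this hastens hyperphosphorylation, which shelters it from destruction. If that holds in urchin extract, the curve will level off too high, and we will underrate degradation.

The sequencer can block the primer's end, but we need our phosphorylation sites available, so we clean them afterwards. Give a parallel portion 30 minutes at 37°C with alkaline phosphatase attached to beads. Remove those on a desalting spin column, so that phosphatase stays out of the extract. Desalt the untreated portion as well, and run both in one extract. A lower plateau after treatment would support our suspicion, while matching curves would let us drop the treatment.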